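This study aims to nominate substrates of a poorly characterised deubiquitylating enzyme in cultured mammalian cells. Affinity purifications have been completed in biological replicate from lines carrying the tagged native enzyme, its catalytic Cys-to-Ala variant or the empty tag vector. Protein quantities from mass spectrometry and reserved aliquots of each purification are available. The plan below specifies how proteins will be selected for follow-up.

The candidate set will be the union of two independent contrasts, wild type against tag and variant against tag, each at twofold enrichment and a 5% false discovery rate. Enrichment in the variant over wild type will not be required. Although inactive variants can trap substrates, they can also lose them, probably because free ubiquitin occupies the altered active site. That requirement could thus remove the proteins we seek.

Candidates will then be annotated with log2(variant/wild type), normalised to bait abundance. No value will disqualify a protein. Those reproducibly detected with wild type and missing with the variant will form a retained category.

Because substrate loss has limited, qualitative support and may not apply to this enzyme, reserved aliquots will be immunoblotted for ubiquitin. Strong variant-specific bands at 8–17 kDa will move the wild-type-only category to the front of the queue. A high-molecular-weight smear will support pursuing variant-enriched proteins.

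Follow-up will comprise reciprocal and endogenous immunoprecipitation, then deubiquitylation assays with recombinant enzyme. Binding alone will confer only candidate status.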